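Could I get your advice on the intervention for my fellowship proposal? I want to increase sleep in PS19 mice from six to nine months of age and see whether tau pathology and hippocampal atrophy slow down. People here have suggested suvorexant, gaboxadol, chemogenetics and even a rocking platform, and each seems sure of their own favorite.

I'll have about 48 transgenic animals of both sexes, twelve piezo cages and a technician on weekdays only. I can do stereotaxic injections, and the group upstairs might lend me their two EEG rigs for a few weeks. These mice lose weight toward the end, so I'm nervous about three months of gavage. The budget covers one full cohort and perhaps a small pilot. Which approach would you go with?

I'd use suvorexant in the diet, which covers weekends and avoids gavage. The related drug lemborexant may protect against tau-driven atrophy, so consider it too.

1. Pilot two dietary doses, around 30 and 60 mg/kg/day, for three weeks. Check intake, drug levels and EEG, since chow gives less control over exposure. Choose between doses or drugs on EEG sleep, because piezo can count quiet wakefulness as sleep more under one treatment than another.
2. Run just two groups of 24, balanced by sex and litter, because PS19 pathology varies widely.
3. Rotate mice through the piezo cages monthly, weigh weekly and offer medicated mash as they weaken.

If chow fails, try voluntary dosing in treats with weekend cover. Rocking is the drug-free fallback, though its effect may fade. Gaboxadol can produce abnormal EEG in mice, and chemogenetics adds 48 surgeries while still requiring dosing.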